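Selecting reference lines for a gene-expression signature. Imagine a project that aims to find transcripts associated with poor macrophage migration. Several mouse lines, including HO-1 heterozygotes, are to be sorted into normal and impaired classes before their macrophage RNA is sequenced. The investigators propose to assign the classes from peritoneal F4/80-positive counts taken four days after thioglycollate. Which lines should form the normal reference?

The signature can be no better than the class assignments. Sorting by day-4 count would put HO-1+/− mice in the normal class, although their macrophages migrate less in transwells. Transcripts linked to their defect would then contaminate the reference. The extent of such misclassification among other genotypes remains uncertain, so every candidate needs testing before sequencing.

Begin by giving each line and its wild-type controls either 1.25 µg LPS in 250 µL or PBS, intraperitoneally, on day 4. Count lavaged macrophages four hours later. Estimate (wild-type PBS − wild-type LPS) − (mutant PBS − mutant LPS), with its confidence interval. A positive value means that the mutant count falls less, which suggests slower emigration without proving it.

Irrespective of that value, compare equal numbers of live, LPS-unexposed macrophages on 5 µm filters for 18 hours, with and without 10 ng/mL MCP-1 beneath. Assign lines with reduced transwell migration to the impaired class, set aside those that differ only after LPS, and build the reference from lines that match wild type in both tests.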